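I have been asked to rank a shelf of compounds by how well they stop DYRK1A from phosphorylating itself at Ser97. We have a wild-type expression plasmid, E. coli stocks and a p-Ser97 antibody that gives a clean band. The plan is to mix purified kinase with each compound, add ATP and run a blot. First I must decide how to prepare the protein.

I need kinase that starts low in p-Ser97 and can still gain it. The site is modified once, during folding, so phosphatase-stripped mature protein won't respond. Cold expression holds the reaction back, but cold-grown wild type won't respond either, apparently because activation-loop tyrosine phosphorylation must come first. I'll mimic that step with Y319E, or Y319D, and induce E. coli for 24 hours at 6 °C. Tyr321 stays intact, since acidic replacements there aggregate. After purifying cold, I'll test mutant and wild type with and without ATP. Only the mutant should gain signal.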